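A population grown under a burden tends to fill with members that have escaped it, however rare they were initially.

Consider a yeast gene-editing plasmid that carries the same promoter twice. The biggest colonies are often unedited, probably because recombination between the repeats has removed the taxing machinery while leaving the marker that lets them grow on the plate.

Likewise, dividing primary T cells infected with an HIV reporter lose integrated copies over a week, probably as cells expressing viral genes fall behind. Untreated cultures then look less infected than they were. In both cases, growth changes what is being examined.

Worked case.

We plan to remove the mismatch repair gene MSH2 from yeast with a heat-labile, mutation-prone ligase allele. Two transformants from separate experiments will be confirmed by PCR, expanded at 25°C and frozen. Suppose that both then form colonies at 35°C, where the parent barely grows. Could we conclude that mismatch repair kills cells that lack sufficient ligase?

The cells tested are distant descendants of the cells constructed, and relief from the defect may pay even at 25°C. Ligase shortage is the counterpart of the editing machinery or the active virus. The PCR, like the plasmid's marker, can remain positive after the burden has gone. With both mutations supplying variants, the error favours growth, and an innocent pathway could be blamed.

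The conclusion would be premature. It is a particular property of unstable proteins that restoring their abundance can relieve the defect, and two independent isolates can both regain ligase, possibly through suppressors. Shift wild type, parent and the two scored isolates to 35°C for three hours, then immunoblot with a loading control. If ligase persists, report rescue associated with restored protein. If it remains low, propose a pathway role only when another mismatch repair deletion agrees, rescue follows the deletion through a cross, and returning MSH2 reverses it.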